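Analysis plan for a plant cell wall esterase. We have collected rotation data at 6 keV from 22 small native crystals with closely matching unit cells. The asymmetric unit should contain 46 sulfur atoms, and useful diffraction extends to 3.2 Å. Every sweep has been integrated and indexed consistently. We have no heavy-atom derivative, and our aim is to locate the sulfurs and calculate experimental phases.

First, merge all 22 unmerged data sets in phenix.scale_and_merge, keeping Friedel mates separate. It scales locally and weights data sets to preserve anomalous differences. These are only about 1%, so errors left by default AIMLESS scaling can bury them at any multiplicity. We will reject no crystal and collect nothing further until this merge is assessed. Our rough targets are multiplicity in the hundreds and overall I/σ well above 100. Evidence for this choice covers one protein and omits XSCALE, so we will compare alternative merges in SHELXC and SHELXD.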